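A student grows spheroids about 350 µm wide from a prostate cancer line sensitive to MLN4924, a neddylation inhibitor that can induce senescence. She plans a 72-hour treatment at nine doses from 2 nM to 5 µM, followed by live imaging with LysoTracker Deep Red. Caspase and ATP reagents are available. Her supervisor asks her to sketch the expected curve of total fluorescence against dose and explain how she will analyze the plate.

Draw a falling curve that closely follows ATP, and place its midpoint below the doses that cause obvious death.

**1. Why should the curve fall if the drug can induce senescence?**

Deep Red accumulates in the living outer layers, so its total reflects the amount of viable tissue. Its reputation as a senescence marker suggests a peak, but arrest raises mean intensity only slightly, and the smaller size of arrested spheroids outweighs that gain. In a sensitive line, expect the signal to halve by roughly 100 nM or somewhat less, while caspase activation and loss of shape need a few times more drug. Sketch one descending sigmoid if arrest and killing overlap, or a modest drop followed by a larger one if they are well separated.

**2. How should she collect the data?**

She should keep spheroids below about 450 µm where possible to avoid spontaneous apoptotic cores, and measure pretreatment ATP in spare wells. She adds a caspase-3/7 probe with the drug. After treatment, she adds 20 nM Deep Red and follows uptake to choose one reading time, probably near eight hours. She records total and mean fluorescence, area, and roundness, calculated as perimeter²/(4π × area). An index climbing above one helps expose disintegration that could pass for growth. Finally, she measures ATP in the imaged wells.

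**3. How should she interpret them?**

She normalizes to vehicle and estimates an EC50 for each phase, halfway between its local maximum and minimum. Dye and ATP values should generally agree within twofold. The dose where final ATP equals pretreatment ATP tentatively separates cytostatic from cytotoxic effects. Small, intact, bright spheroids with little caspase signal suggest arrest, whereas dim, caspase-positive ones suggest killing. The evidence is narrow, so longer exposures, lysosome-acting drugs, and other dyes or models need their own ATP check.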